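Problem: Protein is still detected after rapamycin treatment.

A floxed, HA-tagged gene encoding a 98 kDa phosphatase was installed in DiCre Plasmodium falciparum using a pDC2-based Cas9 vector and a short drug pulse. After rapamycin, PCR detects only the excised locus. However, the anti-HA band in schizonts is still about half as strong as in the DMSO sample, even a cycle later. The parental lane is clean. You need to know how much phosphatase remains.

Check whether the vector's Cas9 is HA-tagged. Retained Cas9 can produce bands around 168 and 95 kDa, neither visible in the parent. An equally bright, overlapping band makes complete loss look like 50% depletion.

Rerun both treatments on a longer gel with stage-matched parent and parasites whose only HA protein is the same Cas9, confirming their 168 kDa signal. Quantify only the band that both controls lack and rapamycin removes. The smaller Cas9 band is a presumed fragment, on limited evidence, so resolve any overlap with a phosphatase-specific antibody.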